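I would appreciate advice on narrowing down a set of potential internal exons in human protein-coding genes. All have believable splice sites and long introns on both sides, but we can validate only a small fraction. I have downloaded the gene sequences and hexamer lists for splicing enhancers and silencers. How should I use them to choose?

Measure each candidate against its adjoining introns. Authentic exons usually contrast with them and pseudo-exons seldom do, which exonic density alone cannot reveal.

Trim 3 bases off each exon end. Take 100 intronic bases per side, beginning beyond the nearest 20 upstream and 6 downstream. Separately for enhancers and silencers, find the proportion of bases covered in the exon (De) and pooled flanks (Di), then compute (De − Di) / max(De, Di). Validate candidates with positive enhancer and negative silencer scores first. Including the flanks matters most for silencers.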